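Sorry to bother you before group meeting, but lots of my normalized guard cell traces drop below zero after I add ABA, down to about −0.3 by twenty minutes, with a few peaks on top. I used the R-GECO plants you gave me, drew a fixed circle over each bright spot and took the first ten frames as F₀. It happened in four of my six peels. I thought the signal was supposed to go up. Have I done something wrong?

Probably not. A value of −0.3 just means 30% dimmer than your first ten frames, and the peaks may well be real calcium transients on a sinking baseline. ABA usually gives spikes in some cells rather than a steady rise.

My first suspect is movement, since nuclei slip out of fixed circles or out of focus as stomata close or the peel shifts. Replay an affected movie with the circles showing. If the spots wander, register the movie in Fiji or use larger circles, subtracting background. If they blur, exclude those cells and take a small z-stack next time.

Next is bleaching, likely if the spots stay sharp and were already fading before ABA. Use less light or fewer frames. A high starting signal from freshly mounted cells looks similar, so rest peels for at least 30 minutes and average five minutes of baseline for F₀.

Opening buffer can also inflate F₀, since even 20 µM CaCl₂ can drive nuclear fluctuations. Look for peaks before ABA. Next time, open and rest peels in full buffer, then record the baseline and add ABA in the same buffer without CaCl₂, checking that the baseline flattens.

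One peel given vehicle alone is the most useful next experiment. If it sinks too, ABA isn't the cause. If only ABA peels dim despite good tracking, consider pH, which affects R-GECO. For your existing data, you can measure peaks against a rolling baseline, treating all six peels alike, though peaks in full opening buffer may not be due to ABA.

For group meeting, show a raw trace with its first and last frames, and say that you see peaks on a downward drift that you're checking.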